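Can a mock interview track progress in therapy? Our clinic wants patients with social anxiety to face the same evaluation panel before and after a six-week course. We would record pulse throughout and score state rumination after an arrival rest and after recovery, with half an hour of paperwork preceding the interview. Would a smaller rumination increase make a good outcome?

Comparing the two increases is customary, but it could credit therapy for mere repetition. In healthy volunteers, reliable increases over an early baseline can nearly disappear the second time, even with pulse rising. Whether patients behave similarly is uncertain, so pilot both interviews in people awaiting treatment.

Keep your arrival rating and add another immediately before the interview, because a decline during paperwork could mask a response. Compare recovery scores with both at each visit. If untreated patients show no second rise against either, that interview says little about therapy.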